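Can an assay give exactly the right signal from the wrong molecule? Biochemists often detect DNA repair by the return of a site that the enzyme PstI can cut. Unfortunately, PstI can also nick one strand of the unrepaired site. If a repair enzyme has nicked the opposite strand nearby, the DNA falls into the same lengths either way. A measurement of size cannot separate things whose sizes agree.

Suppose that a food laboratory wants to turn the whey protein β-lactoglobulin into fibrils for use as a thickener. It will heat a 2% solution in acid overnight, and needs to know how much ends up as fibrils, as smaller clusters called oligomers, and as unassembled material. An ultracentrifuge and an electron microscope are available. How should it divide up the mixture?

Here again, related forms must be recognised by how they travel, and any two that arrive together will be entered as one. Spinning the mixture through increasingly dense sugar layers might send both fibrils and compact oligomers to the bottom. Like the unrepaired DNA, those oligomers would flatter the yield.

This needs checking for whey, but it can happen with the nerve protein γ-synuclein. Its dense oligomers reach 50% sucrose with fibrils, yet stay suspended after 30 minutes at 100,000g in plain buffer.

The laboratory should start with that sugar-free spin, adjusting it until known whey fibrils are cleared. It should quantify the protein removed and confirm by microscopy that it is fibrillar. Only the remaining liquid should then go onto 10–50% sucrose, for four hours at 113,000g, to separate unassembled material from oligomers.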